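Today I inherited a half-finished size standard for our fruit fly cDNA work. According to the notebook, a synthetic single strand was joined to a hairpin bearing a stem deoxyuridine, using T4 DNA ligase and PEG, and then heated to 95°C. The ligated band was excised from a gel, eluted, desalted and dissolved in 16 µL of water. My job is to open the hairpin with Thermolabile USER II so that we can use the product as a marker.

Does this need a column first? It would if the product were still in its heated ligase and PEG mixture, where USER II opens only about a tenth of ligated molecules. But mine has been gel-purified and desalted, so that mixture is already gone, and another cleanup would only lose material.

I will go ahead with 2 µL of 10× CutSmart and 2 µL of enzyme (1 U/µL) at 37°C for 15 minutes. Running a little beside an equal undigested portion on a denaturing gel will confirm the cut.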